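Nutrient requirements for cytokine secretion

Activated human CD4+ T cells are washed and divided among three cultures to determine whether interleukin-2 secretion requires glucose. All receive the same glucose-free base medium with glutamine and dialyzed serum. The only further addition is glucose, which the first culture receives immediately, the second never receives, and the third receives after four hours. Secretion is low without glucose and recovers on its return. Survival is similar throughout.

These cultures support a glucose requirement under the conditions tested. Such a conclusion is doubtful when it rests on a transporter blocker such as WZB117, which may impair respiration at doses too low to halt glycolysis. Evidence for that effect is uneven, so users of these drugs should measure both processes themselves. Here the nutrient alone was varied, and any respiratory change is itself a consequence of glucose availability. Proceed by calculating secretion per viable cell over matched intervals, comparing conditions within each donor, and reporting the loss and recovery.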